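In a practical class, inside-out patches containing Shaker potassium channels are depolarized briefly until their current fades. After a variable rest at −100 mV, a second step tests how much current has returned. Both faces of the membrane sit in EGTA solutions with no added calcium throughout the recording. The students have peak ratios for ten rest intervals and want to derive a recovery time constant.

The usual exponential fit can mislead when Ca²⁺ drives inactivation and stays bound during washing. Recovery then slows to k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K the inactivated state's dissociation constant. This apparently stalls human TRPM2 even in EGTA.

Here voltage alone produces inactivation, and Ca²⁺ is never applied, so the ordinary treatment holds. Inactivated channels return at a constant rate, giving dI/dt = −I/τ for the inactivated fraction I. The peak ratio is therefore 1 − I₀exp(−t/τ), where I₀ is that fraction's starting value. Keep the solutions and fit τ.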